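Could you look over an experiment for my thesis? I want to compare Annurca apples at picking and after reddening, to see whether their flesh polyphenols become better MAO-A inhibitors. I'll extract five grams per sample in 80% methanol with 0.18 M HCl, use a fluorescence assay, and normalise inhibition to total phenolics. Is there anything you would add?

Add a protein check at both stages. Your extraction retains thaumatin-like protein, and low micromolar amounts of its fraction inhibit MAO-A, probably through the protein itself, though possibly through associated polyphenols. Normalising to phenolics cannot separate those contributions.

Run each extract on a Coomassie gel beside a known quantity of protein, looking near 33 kDa. Separate the protein on Superdex 75, then test each crude extract alongside its own recombined, band-free polyphenol pools, correcting for phenolic recovery. Base your conclusion about reddening on those pools.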